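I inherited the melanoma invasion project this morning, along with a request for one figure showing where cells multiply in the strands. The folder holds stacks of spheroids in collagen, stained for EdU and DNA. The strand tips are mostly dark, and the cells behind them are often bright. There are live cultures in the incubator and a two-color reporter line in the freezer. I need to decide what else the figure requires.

These stacks tell me where cells were during S. To read them as a division map, I would have to assume that cells hold their places through G2. But G2 cells can work their way forward, so those dark tips might divide most of all. Thawing the FUCCI line won't settle it, because S and G2 would look alike.

I'll add cyclin B1, phospho-histone H3, and Ki-67 stains, calling a cell G2 when cyclin B1 is cytoplasmic and phospho-histone H3 is absent. Then I'll work out G2/S and M/Ki-67 for each rank. Without rearrangement or differences in phase length, I should get flat lines. If they climb tipward, I'll suspect drift.

I also want pulses from 15 to 120 minutes, fixed immediately. Unlabeled G2 cells have had longer to travel, so they should be ahead of labeled ones.

The figure itself should show raw mitotic fractions, backed by live divisions per cell-hour. Support for drift is uneven, and melanoma may differ. I'll check by averaging signed, tip-relative velocity over about a hundred tracks aligned on division.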